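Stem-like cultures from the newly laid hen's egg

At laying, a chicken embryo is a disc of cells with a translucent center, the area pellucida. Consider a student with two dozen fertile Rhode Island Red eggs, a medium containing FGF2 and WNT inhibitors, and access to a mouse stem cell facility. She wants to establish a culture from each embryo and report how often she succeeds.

Her most consequential choice is the feeder layer. Borrowing the facility's primary embryonic fibroblasts is tempting, but under these conditions they support colonies from only around a tenth of chicken embryos. The STO line supports a large majority. Pairing WNT inhibitors improves the yield on STO but cannot compensate for primary feeders.

STO cells are exposed to mitomycin C at 10 µg/mL for two hours, washed, and plated in gelatin-coated 24-well plates a day in advance. Each well receives one gently dispersed area pellucida in medium containing IWR-1, XAV-939 and 4 ng/mL FGF2. PD0325901 and CHIR-99021 are left out because they reduce colony formation. The medium is replaced daily, and colonies are passaged with Accutase onto new STO after two to three days.

The success rate equals embryos yielding stem-like colonies divided by embryos plated. Identity is assessed by SSEA-1 staining, pluripotency gene expression relative to fresh blastoderm, and formation of three germ layers in embryoid bodies. Only short-term maintenance should be expected. Because this guidance rests on limited evidence, each laboratory should try its feeders on expendable embryos first.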